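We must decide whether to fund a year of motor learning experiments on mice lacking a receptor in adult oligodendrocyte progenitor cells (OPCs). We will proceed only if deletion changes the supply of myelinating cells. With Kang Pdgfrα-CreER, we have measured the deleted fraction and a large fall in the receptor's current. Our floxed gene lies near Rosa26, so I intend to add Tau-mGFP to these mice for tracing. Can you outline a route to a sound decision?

Change the tracing driver before you breed. Although Kang is specific with Rosa26-YFP, with Tau-mGFP it can spread GFP across the CNS, leaving no individual cells to score. Dropping to one tamoxifen dose is unlikely to rescue it. The evidence is narrow and the mechanism unsettled, so let a pilot check your own stock.

1. Cross Tau-mGFP and your floxed allele to Rivers Pdgfrα-CreERT2. This separate line recombines about half of OPCs at other loci. Verify its origin, since the names are easily confused.

2. Stain pilot tissue for GFP and PDGFRα at 7 and 30 days, alongside vehicle-treated and Cre-negative controls. Expand the colony only if lineage cells are individually resolvable.

3. Sort green cells into PDGFRα-positive OPCs, PDGFRα-negative premyelinating cells without internodes, and myelinating cells with internodes. Labeled OPCs are expected. Establish that the labeled fraction of OPCs matches across genotypes before comparing fates.

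4. Record the receptor current in Rivers mice, because GFP does not prove deletion. Estimate the deleted fraction as (mean current reduction with Rivers ÷ mean reduction with Kang) × Kang's deleted fraction. If half the OPCs retain the receptor, a real effect may look small.

5. Test the outcome in your existing Kang mice, without Tau-mGFP. Supply 0.2 mg/mL EdU in drinking water from day 7 for about 24 days. Verify that nearly all OPCs took it up, then compare densities of EdU-positive, CC1-positive oligodendrocytes between genotypes. Assess OPC density and survival with this driver too.

Make the funding decision after step 5. A change seen with both drivers supports going ahead. A flat Rivers result alone should not end the project, because partial deletion could have concealed the effect.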